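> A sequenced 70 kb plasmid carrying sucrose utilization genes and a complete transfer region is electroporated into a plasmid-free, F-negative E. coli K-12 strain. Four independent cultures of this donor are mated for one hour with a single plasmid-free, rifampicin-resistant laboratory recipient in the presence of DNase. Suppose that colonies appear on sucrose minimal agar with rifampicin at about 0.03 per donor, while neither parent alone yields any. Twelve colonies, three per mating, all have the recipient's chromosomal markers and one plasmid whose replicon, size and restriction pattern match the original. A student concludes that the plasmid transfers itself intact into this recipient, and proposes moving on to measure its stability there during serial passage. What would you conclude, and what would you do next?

Let's see whether anything other than self-transfer could put those colonies on the plate. The plasmid starts in a K-12 strain with no F and no other plasmid, and the recipient has none either. That leaves no evident helper to lend it transfer machinery, and its own sequence contains a complete set.

During the hour of mating, some donors will lyse and release DNA, but DNase is there, and ordinary E. coli would hardly take up 70 kb at this frequency anyway. A phage could shield DNA from the enzyme, but nothing suggests one is present, and three events per hundred donors is far beyond what I would expect from stray transduction.

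Then both parents land on the selective agar. A donor that mutated to rifampicin resistance would grow, but such mutants are typically around one in a hundred million, the donor alone gives nothing, and all twelve colonies have the recipient's chromosomal markers. Could recipients be living on sugar released by neighbouring donors? The single-parent plates would miss that, but cross-feeding would not put the plasmid into every colony tested. Some mating might continue on the agar, which could nudge the frequency, though the student's claim does not depend on its exact value.

What about the state in which the plasmid arrives? Selection only demands the sucrose genes, so a deleted derivative or a chromosomal insertion could have passed. Yet each isolate carries one plasmid with the original replicon, size and restriction pattern, across four independent matings. A point mutation or tiny deletion could escape that analysis, but there is no reason to suspect one, and it would not alter what intact ordinarily means here.

These colonies have been kept under sucrose selection, so we do not yet know whether they retain the plasmid when they no longer need it. That is exactly the question being proposed. I would conclude with high confidence that the plasmid conjugates itself intact into this recipient, and I would start the serial passage.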